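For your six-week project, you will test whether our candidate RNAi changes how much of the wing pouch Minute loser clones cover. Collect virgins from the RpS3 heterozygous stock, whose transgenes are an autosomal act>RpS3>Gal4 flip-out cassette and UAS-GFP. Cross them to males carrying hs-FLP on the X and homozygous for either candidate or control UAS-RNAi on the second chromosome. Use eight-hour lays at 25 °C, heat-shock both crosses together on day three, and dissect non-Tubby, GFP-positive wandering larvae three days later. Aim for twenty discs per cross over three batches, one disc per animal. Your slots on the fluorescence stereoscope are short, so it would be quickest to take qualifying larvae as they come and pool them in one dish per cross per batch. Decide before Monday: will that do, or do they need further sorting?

The obvious reason to sort further is sex. Male and female discs differ in size and growth, and an uneven mix between crosses could pass for an RNAi effect. But your fathers carry hs-FLP on the X, so only daughters inherit it. GFP needs FLP to excise the cassette and switch on Gal4, so picking GFP-positive larvae already picks females. Sexing them would repeat that selection.

Could the wrong genotype glow as well? A larva with clones must have the cassette and UAS-GFP, every offspring gets one RNAi copy from its homozygous father, and rejecting Tubby removes the balancer class, assuming the usual arrangement with RpS3 over that balancer. Gut autofluorescence could fool a hurried eye, but it is diffuse and yellowish, unlike sharply bounded green cells. Leaky FLP could make some clones outside the heat shock, but both crosses use the same system and are handled together.

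The reverse worry is that selecting on GFP hides animals whose loser clones were eliminated, which could be the very effect you want. However, the heat shock also flips cells throughout the body, including large larval cells that are not cleared by competition as disc cells are. An animal with an empty pouch should therefore still qualify. As for age, eight-hour lays, a shared heat shock and collection at wandering keep the crosses reasonably matched. Pooling loses nothing you need either, since each animal gives one disc and cross and batch stay separate.

I am confident that the quick way will do. Take non-Tubby, GFP-positive wanderers as they come and pool them in one dish per cross per batch, without further sorting. Just accept GFP anywhere in the body, and keep discs with no pouch clones in the data as zero coverage.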